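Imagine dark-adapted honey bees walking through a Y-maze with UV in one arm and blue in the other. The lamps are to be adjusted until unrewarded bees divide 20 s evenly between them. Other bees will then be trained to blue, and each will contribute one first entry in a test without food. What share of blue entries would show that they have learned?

Calibrate on first entry, since that is your score. For each arm,

total time = number of entries × mean stay.

Equal times constrain only these products, leaving the order of entry free. In fact, time-matched blue takes about two thirds of first entries, and UV overtakes later. Now write the blue shares as

trained − 0.5 = (trained − control) + (control − 0.5).

Only the first bracket measures learning. So try several intensity ratios, check first entries and the time course separately in fresh bees, and report trained minus control, giving both groups identical light exposure.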